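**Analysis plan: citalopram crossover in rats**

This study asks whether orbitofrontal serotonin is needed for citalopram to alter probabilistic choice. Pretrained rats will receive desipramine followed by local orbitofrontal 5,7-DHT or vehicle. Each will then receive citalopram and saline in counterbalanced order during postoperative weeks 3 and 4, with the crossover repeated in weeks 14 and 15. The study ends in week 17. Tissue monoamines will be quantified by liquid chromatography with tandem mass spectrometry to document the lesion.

**Lesion verification.** The primary neurochemical endpoint will be orbitofrontal serotonin in a satellite cohort, given identical infusions and collected with its own shams at week 3. A second satellite collection after week 4 will test whether depletion spans both crossover periods. Week 17 tissue cannot serve this purpose. Local infusion largely preserves raphe cell bodies, and an early loss of about 80% can disappear by three months, in contrast to the partial recovery of medial prefrontal cortex. A more sensitive instrument cannot detect a deficit that has gone.

**Behavioral timing.** The lesion-by-drug interaction in the first crossover is primary. The repeat will be analyzed separately, because an absent interaction then could reflect restored serotonin.

**Sample size.** Satellite groups will follow n ≈ 16 × (SD/difference)² + 1, giving 80% power at two-sided alpha 0.05. A provisional SD of 40 percentage points and an 80-point difference give five per group, increased to six for attrition. We will update this with our laboratory's variance and size the second collection from pilot data. Detecting a 10-point terminal difference would need 257 per group and will not be attempted.

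**Selectivity.** Raw serotonin, noradrenaline and dopamine concentrations in target and adjacent cortex will be tested against matched shams. Ratios to medial prefrontal tissue will be avoided because its serotonin can rise after orbitofrontal lesions.

**Terminal tissue.** We expect approximately 100% of sham and will report these values as a description of recovery. Normal concentrations will trigger neither exclusion nor a finding of lesion failure.

**Limitations.** Satellites validate the procedure without confirming individual lesions in crossover animals. The expected values have a narrow basis in males of one strain given 2 μg at each of two sites per hemisphere. A modest residual deficit remains possible, and the intervening time course is unknown, so we will pilot timing under our conditions.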